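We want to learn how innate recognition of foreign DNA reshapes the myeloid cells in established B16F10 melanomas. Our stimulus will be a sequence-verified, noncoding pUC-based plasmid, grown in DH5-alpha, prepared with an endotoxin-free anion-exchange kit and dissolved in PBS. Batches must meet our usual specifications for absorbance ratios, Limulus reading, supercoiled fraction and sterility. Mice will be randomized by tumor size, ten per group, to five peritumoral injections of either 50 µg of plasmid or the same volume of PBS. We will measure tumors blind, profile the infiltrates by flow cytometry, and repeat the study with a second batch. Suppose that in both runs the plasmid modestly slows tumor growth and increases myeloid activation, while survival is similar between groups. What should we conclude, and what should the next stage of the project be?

Two randomized, blinded runs with separate batches make chance or measurement bias an unlikely explanation. Similar survival does not contradict the result, because B16F10 grows so quickly that a modest delay may barely shift the endpoint in groups of ten. Needle injury is matched by the PBS injections, and a noncoding plasmid gives us little reason to suspect an expressed product.

The harder question is whether DNA caused the response. PBS lacks both the plasmid and everything that accompanies it out of E. coli. The kit and Limulus specification make substantial endotoxin unlikely, but that assay does not report lipoproteins or bacterial RNA, and neither sterility nor absorbance ratios exclude traces of them. Five 50 µg doses could deliver enough to activate myeloid cells. Our second batch shares the host and purification method, so it would probably share any such contaminants.

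DNA remains a plausible cause, perhaps the likeliest, since its unmethylated CpG motifs can engage TLR9 and some may reach cGAS. Yet going straight to knockout mice or single-cell profiling risks an expensive description of the wrong stimulus. Even dependence on STING could reflect sensing of DNA released by the tumor during inflammation.

We should conclude that the plasmid preparation reproducibly increases myeloid activation and modestly slows growth, with no demonstrated survival benefit, and next test whether that activity requires DNA. We will split one batch into DNase-digested and mock-digested portions, confirm complete digestion, and compare them with PBS under the same schedule. All arms should receive matched buffer, handling and inactivated enzyme, without repurification that could remove contaminants. If digestion abolishes the effect, we can pursue the DNA sensor, whereas any activity that survives would point us toward another component of the preparation.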